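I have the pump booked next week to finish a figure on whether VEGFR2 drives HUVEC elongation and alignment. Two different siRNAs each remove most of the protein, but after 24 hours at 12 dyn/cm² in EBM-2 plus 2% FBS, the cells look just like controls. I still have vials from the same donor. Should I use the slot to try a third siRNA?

Spend the slot on comparing basal media. Even good VEGFR2 knockdown leaves shape and orientation intact in your medium, whereas it compromises both in M199, so another siRNA will probably tell you little.

Run that donor's control and knockdown cells in M199 and EBM-2, each with 2% FBS, at 15 dyn/cm², changing medium four hours beforehand. Growth supplements are unnecessary. Add Tie-2 knockdown, which should disrupt remodeling in both. Evidence for this difference is still narrow, so test the interaction between medium and siRNA before writing your conclusion.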